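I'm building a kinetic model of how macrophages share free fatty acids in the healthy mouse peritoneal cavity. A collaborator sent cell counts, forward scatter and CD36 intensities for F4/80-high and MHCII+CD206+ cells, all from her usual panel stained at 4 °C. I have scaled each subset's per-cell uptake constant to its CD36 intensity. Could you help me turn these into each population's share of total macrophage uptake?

Cold CD36 intensities rank these subsets backwards for uptake, as does size. MHCII+CD206+ cells stain lower yet take up more BODIPY C16, and MHCII-high cells gain surface CD36 within 20 minutes at 37 °C. Replace your constants first. Ask for both subsets' background-subtracted fluorescence after 20 minutes with 5 µM BODIPY C16 at 37 °C. Within each mouse, multiply mean signal by cell count, then divide each product by their sum to estimate shares. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts should confirm the per-cell direction, but cannot supply rates.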